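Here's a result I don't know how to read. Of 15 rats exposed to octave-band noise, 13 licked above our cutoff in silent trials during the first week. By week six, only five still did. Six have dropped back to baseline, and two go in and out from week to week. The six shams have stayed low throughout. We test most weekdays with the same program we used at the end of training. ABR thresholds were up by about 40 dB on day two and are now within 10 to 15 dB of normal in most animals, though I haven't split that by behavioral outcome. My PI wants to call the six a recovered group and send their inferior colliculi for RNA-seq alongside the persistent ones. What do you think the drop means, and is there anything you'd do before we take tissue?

Most likely week one reflected temporary hearing loss, which made sound and silence hard to distinguish, or transient tinnitus that really resolved. Thirteen of 15 is high for chronic tinnitus, whereas five is plausible, and some rats remit and relapse.

First check what the program does on silent trials. If it gives mild, intermittent, capped shocks, keep it unchanged. Tinnitus-like licking can survive that, whereas removing shock weakens suppression and pushes even shams over the cutoff. Some of the six could still have learned to treat tinnitus as silence, especially if every lick is punished, and the shams can't reveal this.

Then plot each rat's silent licks against shocks received, alongside its sound licking, and split the ABRs by outcome and frequency, including wave I amplitude. Declines following shocks suggest learning. If the persistent five have the worst hearing, that confounds the sequencing.

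Before taking tissue, test through at least week seven to confirm the groups hold. Add a measure they haven't been trained on, such as gap startle, bearing in mind its sensitivity to hearing loss. Salicylate (350 mg/kg intraperitoneally, three hours before testing, with a saline control) should raise silent licking if the six can still report tinnitus, though that doesn't exclude relearning. It alters gene expression, so dose all groups alike and allow a washout well beyond the five days or so that licking takes to recover.

If it stays ambiguous, label the six "transiently positive", leave out the two fluctuating rats, and collect sham tissue too, at a matched interval after the last session.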